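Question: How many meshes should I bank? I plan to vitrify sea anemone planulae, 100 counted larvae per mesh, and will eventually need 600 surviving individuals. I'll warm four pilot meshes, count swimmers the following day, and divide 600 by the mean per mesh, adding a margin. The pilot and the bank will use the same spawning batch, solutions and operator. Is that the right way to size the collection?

Best answer: The usual objection is that a pilot may not represent the real run, but you have matched the batch and the handling.

Your arithmetic also needs every swimmer to represent a separate, whole animal. When a small, ciliated body is put through something that could fracture it, its parts may carry on moving. Any plan scaled from that count inherits the excess.

Vitrified coral larvae can apparently break into pieces that look and swim like normal, smaller larvae, so counts can overstate whole-larva recovery two- to threefold. For anemones this is only a suspicion, but their planulae are similarly built. If it applies, you would bank too few meshes and find out after the batch was gone.

Check during the pilot. At 24 hours, count only planulae that have a normal shape and swim on a forward course. Photograph about 100 at random with a micrometer, along with equal numbers of untreated and cryoprotectant-only siblings of the same age, and compare estimated volumes. If the distributions agree, use your calculation. If only the vitrified group is much smaller, suspect breakage. Your calculated number of meshes is then a minimum, so bank substantially more, as no size cutoff has been validated for picking out intact larvae.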